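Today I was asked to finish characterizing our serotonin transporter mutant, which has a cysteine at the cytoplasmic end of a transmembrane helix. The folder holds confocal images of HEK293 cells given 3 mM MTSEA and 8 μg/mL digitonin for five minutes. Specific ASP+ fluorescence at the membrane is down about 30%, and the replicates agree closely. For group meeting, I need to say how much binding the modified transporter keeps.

I cannot say 70% yet, because that signal might belong to transporters MTSEA never reached. Neither its nominal permeability nor close replicates prove complete modification.

I will run MTSEA curves at 0, 8, 15, 25 and 40 μg/mL digitonin, wash, and divide each by its own detergent-only control. Those controls must still show fluoxetine-sensitive membrane fluorescence. I want the lowest dose at which inhibition is maximal, extending the range if it is still climbing. I will report retained binding only if adding more detergent and more reagent leaves it unchanged.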